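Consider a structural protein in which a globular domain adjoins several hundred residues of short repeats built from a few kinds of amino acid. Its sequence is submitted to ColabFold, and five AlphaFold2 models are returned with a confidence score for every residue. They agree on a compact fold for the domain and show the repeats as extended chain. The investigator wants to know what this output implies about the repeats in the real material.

The output is made in two stages. A search builds an alignment, and the network predicts coordinates from it. The alignment information available at position i therefore depends on its depth:

N(i) = the number of aligned sequences with a residue, rather than a gap, at i.

Compositionally biased sequences match one another easily by chance, so searches often suppress such matches. This is probably why MMseqs2 can leave N(i) near one throughout the repeats while covering the domain. With so little input, AlphaFold2 tends to produce coil. Thus real disorder and missed matches can give the same picture, and five models sharing an alignment cannot distinguish them.

It follows that we must calculate N(i) and, where it is low, change the search.

First, make fragments shorter than about 1,000 residues, preserving whole domains. Do not mask the repeats, which would recreate the deficit.

Second, search UniRef90, small BFD and MGnify with Jackhmmer and combine the results. This is the decisive change, capable of multiplying the sequence count by hundreds. Minimum coverage of 50% and identity of 20% are reasonable starting points. A hit confined to a short flanking domain may fail the coverage test, in which case lower it.

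Third, recalculate N(i) to verify a gain within the repeats.

Fourth, compute five models with eight ensemble passes, which resample the alignment and are distinct from recycles, and apply Amber relaxation.

Fifth, look for a common topology across models, independent runs and other repeat domains. Report each domain's depth and pLDDT under both searches.

A recurring fold, even near pLDDT 50, is then an alignment-dependent hypothesis with unreliable atomic detail. Because hits may share only composition and predicted solenoids can be spurious, it needs testing against diffraction, NMR and microscopy in the relevant state. Evidence for the method is limited, and nothing here makes Jackhmmer more accurate in general.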